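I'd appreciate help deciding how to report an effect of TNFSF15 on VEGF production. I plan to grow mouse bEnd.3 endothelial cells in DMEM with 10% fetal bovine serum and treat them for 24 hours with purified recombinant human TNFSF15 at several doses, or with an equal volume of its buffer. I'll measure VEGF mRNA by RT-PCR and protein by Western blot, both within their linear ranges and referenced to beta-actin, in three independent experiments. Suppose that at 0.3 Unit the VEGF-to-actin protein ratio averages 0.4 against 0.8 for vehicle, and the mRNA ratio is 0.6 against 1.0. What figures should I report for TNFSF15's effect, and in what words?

Your vehicle matches the buffer, but it would not contain anything that copurified with the recombinant protein. The usual suspect is endotoxin, to which endothelial cells respond. For that to explain your result, however, a trace contaminant in a purified preparation would have to halve VEGF relative to actin. Endotoxin and similar inflammatory stimuli generally push VEGF up, if they move it at all, so they are a poor explanation for a fall. The added protein is also negligible beside the protein in 10% serum, and referencing to actin allows for differences in the amount of cellular material. A decrease fits TNFSF15's established antiangiogenic activity, so I would attribute the effect to TNFSF15.

Calculate each change relative to its own vehicle. For protein, 0.4 divided by 0.8 is 0.5, a 50% reduction. For mRNA, 0.6 divided by 1.0 is 0.6, a 40% reduction.

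You could write: "Treatment of bEnd.3 cells with recombinant human TNFSF15 (0.3 Unit, 24 hours) reduced cellular VEGF protein by about 50% and VEGF mRNA by about 40% relative to vehicle, after normalisation to beta-actin (three independent experiments)."

Add the standard deviation or confidence interval across the three experiments, define the Unit and culture volume, and show the other doses alongside. The two figures agree well and support the statement that TNFSF15 lowers VEGF expression at both the mRNA and protein levels.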